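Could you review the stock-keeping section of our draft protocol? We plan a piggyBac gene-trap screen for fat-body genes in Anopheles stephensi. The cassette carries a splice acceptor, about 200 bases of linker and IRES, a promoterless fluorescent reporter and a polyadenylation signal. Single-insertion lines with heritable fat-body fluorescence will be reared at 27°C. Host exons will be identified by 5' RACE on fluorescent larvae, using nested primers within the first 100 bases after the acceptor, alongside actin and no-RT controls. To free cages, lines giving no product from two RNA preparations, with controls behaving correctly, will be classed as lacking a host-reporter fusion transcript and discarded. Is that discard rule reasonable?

I am considering discarding lines that fluoresce heritably from a promoterless reporter, so some transcript must contain that reporter. What matters is whether a real host fusion could repeatedly escape this RACE.

Degraded RNA or failed reagents should show in the actin control, and two preparations make a handling accident unlikely. Dilution in whole larvae also seems minor. The fat body is a substantial tissue, and even tenfold dilution costs only three or four cycles of a nested PCR.

Length matters more. Reverse transcription must cross all the upstream host sequence, which could be a hundred bases or several kilobases. A short product from abundant actin RNA tells me little about the latter.

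Then I compare the primer positions with what fluorescence requires. The primers occupy the first 100 bases, but the reporter starts about 200 bases in. Splicing to a cryptic acceptor in that interval could remove a primer site while leaving the coding sequence intact. Even if this damaged the IRES, the reporter could be translated by scanning from a host leader or as an in-frame fusion. I cannot say how often this cassette would do that, but an affected line would fluoresce, pass both controls and fail RACE every time. Transcription starting within the transposon could look the same, and the rule cannot separate the two.

I would therefore change the rule, because it risks irreversibly discarding true gene traps. I would keep negative lines as unresolved and repeat RACE with primers inside the reporter coding sequence, under conditions suited to long products, classing a line as lacking a fusion only when the recovered sequence supports that.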